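Test orthogonal reporters for leak in PURE

To detect newly assembled 30S subunits among native ones in PURE, a purified transcription–translation system, it is common to borrow an orthogonal Shine–Dalgarno (SD) and anti-SD pair selected in cells. Assuming that wild-type ribosomes will ignore its reporter is unsafe. Results differ between labs, with leak ranging from undetectable to about 10% of normal expression, so reporter signal alone does not establish that new subunits work.

Start by running your orthogonal reporter, a normal-SD reporter and a no-30S blank in triplicate, using native subunits at your working concentration. If leak is at background, keep the pair once matched subunits give signal.

If it leaks, one option is to replace both the standard strong SD in the reporter and the anti-SD in the engineered 16S rRNA with their complements. With reconstituted E. coli 30S, this cuts leak roughly fourfold, to near background, and discriminates better between matched and wild-type subunits. The complemented pair is not the brightest, and its signal depends strongly on ribosomal protein bS1, so include bS1, starting at 0.5 µM.

Subunits with the complemented anti-SD also translate messages with other SDs. Accept this, because detection requires only one-sided orthogonality: wild-type ribosomes must ignore the reporter. A workable starting point for an assembly reaction is 20 nM engineered 16S template and 2 nM matching sfGFP template, with 0.5 µM of each small-subunit protein, 0.03 µM native 30S and 0.3 µM 50S. To test a protein made in the reaction, replace it with 4 nM of its normal-SD template. Follow fluorescence for 4 h at 37 °C, with and without that template. For uS7, uS8 or uS15, express the protein for 2 h before starting rRNA transcription.

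The complemented SD may leak less because it resembles the native anti-SD and should pair poorly with it. Its pyrimidine richness alone does not guarantee silence: some C-rich sites translate well in PURE. Leak may instead reflect SD-independent initiation tied to the leader or to unmodified reconstituted subunits, in which case complementing might not help elsewhere. Why labs differ is unknown. Testing first and one-sided detection work under either explanation.

The complemented pair's advantage holds for reconstituted subunits with sfGFP in PUREfrex 2.0, where it also works as a readout alongside dilute native 30S. How the pairs rank against native subunits, with other reporters or leaders, or in other systems is untested, so give it the same leak test there.

By default, start with a published pair and measure its leak against native ribosomes in your own system.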